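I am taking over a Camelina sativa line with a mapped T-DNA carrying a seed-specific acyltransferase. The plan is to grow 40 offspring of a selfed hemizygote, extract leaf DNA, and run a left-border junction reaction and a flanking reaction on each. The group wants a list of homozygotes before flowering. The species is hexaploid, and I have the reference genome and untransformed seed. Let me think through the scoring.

Ordinarily I would call junction-only plants homozygous and two-band plants hemizygous, but that rule could cost me every homozygote in the tray. When T-DNA makes both target copies too long to amplify, flanking primers can copy a related locus of the same size. This does happen at one Camelina site, although some others genotype normally. A homeolog is the likely source. Sequencing the parent's band would not protect me, since the same primers read on target in hemizygotes.

First I'll count, using at least 12 carriers. If about a third have no flanking band, I'll keep the assay and score from the gel. If few or none lack it, counting more won't tell me whether homozygotes are hidden or absent.

Then comes the part that matters most, which is sequencing the "wild-type" band from each two-band plant I want to call. I'll send its junction product too, making two reads per plant, and add a flanking product from untransformed Camelina.

I'll align each flanking read with the genomic stretch of the junction read, making sure the overlap includes bases that differ among the related copies. A match supports a hemizygous call. Consistent mismatches mean the band is off target, and if the untransformed control matches, that plant is a probable homozygote.

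Off-target bands call for new primers, with both more 3' mismatches to the homeologs and a wider interval. On the rerun, carriers that lose the flanking band go on the homozygote list, provided the wild type and the on-target siblings still give it.

What if every carrier's band is on target? Then I'll suspect an abnormal insertion. That pattern can come with a junction that won't amplify. Nobody knows its cause, and the idea of a lethal deletion or rearrangement hasn't been tested. In that event, my first move will be to sow a line with a different insertion.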